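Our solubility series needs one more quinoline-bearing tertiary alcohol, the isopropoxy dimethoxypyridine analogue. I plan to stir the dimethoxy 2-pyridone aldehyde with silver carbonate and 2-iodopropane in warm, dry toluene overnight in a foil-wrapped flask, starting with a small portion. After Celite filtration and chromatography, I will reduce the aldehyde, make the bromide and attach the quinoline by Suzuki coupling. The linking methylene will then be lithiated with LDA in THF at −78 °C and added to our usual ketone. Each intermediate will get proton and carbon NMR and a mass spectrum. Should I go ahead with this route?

The step with a real choice of outcome is the first, since a 2-pyridone can alkylate on nitrogen or oxygen. With simple pyridones, silver carbonate favours oxygen when the solvent is nonpolar and silver can assist loss of the halide. Both conditions hold here, and a secondary iodide should further discourage attack through nitrogen. My methoxy and formyl groups may alter the rate, but I see little reason for them to reverse that preference. The mass spectrum would not distinguish the isomers, but the planned carbon spectrum will, because an O-isopropyl methine should appear near 68 to 70 ppm, well downfield of an N-bound one.

Some iodide may be lost as propene, which would show up as incomplete conversion in the small portion. Oxidation of the aldehyde by silver is unlikely in dry toluene, and the more vulnerable alcohol is only made after filtration and chromatography. The isopropyl ether could cleave in hot, strong acid, but neither reduction nor ordinary mild bromide formation requires that. The alkoxy group beside the ring nitrogen also makes it a poor nucleophile and ligand, limiting both self-alkylation of the bromide and interference with palladium.

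I am least sure of the yield in the final addition. It depends on the methylene being the most acidic site, and with two heteroaryl rings stabilizing that anion, it should still outcompete alkoxy-directed ring lithiation. Isopropoxy adds some bulk but no comparably acidic proton. Ketone enolization and reversal of the addition remain risks, although they apply across the series and this substituent gives me no clear reason to expect worse.

I will go ahead with the route as written, starting with the small portion and bringing the rest through once its routine spectra show the O-isopropyl product.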